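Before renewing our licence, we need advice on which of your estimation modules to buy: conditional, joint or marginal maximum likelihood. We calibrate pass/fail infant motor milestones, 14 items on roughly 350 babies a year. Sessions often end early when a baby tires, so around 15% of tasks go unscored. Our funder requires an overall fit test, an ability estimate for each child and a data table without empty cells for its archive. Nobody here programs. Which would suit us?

I'd buy the conditional module. It gives sound Rasch item difficulties without assuming that abilities are normally distributed, which helps with babies of mixed ages. It also supports an established overall fit test, Andersen's likelihood ratio test, and the method accommodates incomplete sessions. Your 350 babies a year are enough for 14 items.

Abilities are estimated in a second step from the tasks each child attempted. Choose Warm's weighted likelihood estimates, with standard errors, because they stay finite for babies who pass or fail everything.

The archive requirement needn't decide the purchase. Fill each unscored cell with an explicit code, such as 9 for "not administered", define it in the codebook and declare it as missing in the software. Never score those tasks as failures, since that penalises tired babies and makes late tasks look harder. Don't fill in the likeliest result either, as the overly tidy patterns can make a fit test reject a sound scale, even after recalibration. Ask the funder now to confirm that missing codes are acceptable.

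Marginal is the better buy if the funder insists on a pass or fail in every cell, because it gives a natural basis for imputation. Check that it can draw results at random from the Rasch probabilities, so a 70% chance becomes a pass only seven times in ten. Imputed values should go in a flagged archive copy only, with difficulties, abilities and fit calculated from the observed scores. Marginal is also better if sessions really tend to stop after a run of failures, since stopping based on earlier scores can bias conditional estimates. In that case, include age in the population model. I'd skip joint estimation, which exaggerates the spread of difficulties on short tests and lacks a dependable overall fit test.

Before paying, ask for a demonstration on last year's file, gaps included, producing the fit test, child estimates and archive export entirely from the menus. Some implementations use only complete records for the fit test, so check how many babies it includes. In future sessions, record why testing stopped and vary the task order where practical, so that the same milestones aren't always the ones missed.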